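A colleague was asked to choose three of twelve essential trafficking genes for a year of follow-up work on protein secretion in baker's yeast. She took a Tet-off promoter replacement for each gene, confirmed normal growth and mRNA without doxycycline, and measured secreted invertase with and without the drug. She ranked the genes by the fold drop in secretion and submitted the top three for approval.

Review: Hold the shortlist until the wild-type parent has been assayed. A promoter swap can impair secretion before any drug is added, even with normal growth and mRNA. Such a strain has less secretion left to lose, so an important gene could land at the bottom of this ranking.

Give each strain an integrated copy of its gene with the native promoter and terminator, using about 1 kb of each flank. Assay the parent, conditional strains and these add-backs together in independent cultures, with and without a dose that lowers mRNA but largely spares growth.

Tabulate U/W, R/U and R/W, where W is parental secretion, U is untreated conditional secretion and R is repressed secretion. Divide R by the parent's treated-to-untreated ratio if the drug affects it.

Rank on R/W, smallest first. The old order is adequate if the confidence intervals keep every U/W close to 1. Credit a baseline defect to the gene when the add-back repairs it, and otherwise investigate the strain and constructs. Confirm the finalists in independent transformants, remembering that partial repression may understate a null.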